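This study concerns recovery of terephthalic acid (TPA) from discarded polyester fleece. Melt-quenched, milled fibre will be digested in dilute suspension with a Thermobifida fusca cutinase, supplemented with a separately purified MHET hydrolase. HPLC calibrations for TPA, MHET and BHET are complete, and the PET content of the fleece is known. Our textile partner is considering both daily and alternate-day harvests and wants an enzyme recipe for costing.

The primary analysis will estimate the best dose separately for each harvest schedule. Even a small supplement can impede depolymerization immediately, while relief from MHET inhibition develops late. Conversion may therefore decline with dose on day one and peak at an intermediate dose on day two. Pooling times would obscure that reversal.

Cutinase and solids loadings will be fixed, with supplement-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Samples will be taken at 12, 24, 36 and 48 hours, and later if curves are still converging.

Conversion will equal 192.2 g/mol × total moles of TPA, MHET and BHET ÷ initial PET mass. The primary outcome will be conversion divided by the time-matched unsupplemented value, with results below one indicating net interference. Purity, TPA's molar fraction of the products, will be secondary because it can improve while digestion slows. Costing will use TPA yield, calculated as conversion times purity.

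Because evidence across laboratories is mixed, an independent ratio series on fleece will verify each selected dose.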